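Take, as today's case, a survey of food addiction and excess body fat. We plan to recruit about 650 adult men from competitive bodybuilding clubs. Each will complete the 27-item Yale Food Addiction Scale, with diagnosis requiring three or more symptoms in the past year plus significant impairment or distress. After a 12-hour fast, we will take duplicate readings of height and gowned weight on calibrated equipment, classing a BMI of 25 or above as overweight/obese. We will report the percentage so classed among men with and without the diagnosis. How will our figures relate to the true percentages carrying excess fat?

Let's start with what our instruments respond to. The scale registers total mass, so a kilogram of muscle raises BMI exactly as much as a kilogram of fat. Fasting, gowns and duplicate readings make that number precise without revealing what the mass consists of, and we are recruiting men who deliberately build unusual amounts of muscle.

How much muscle would it take to mislead us? A man of 1.78 m reaches a BMI of 25 at about 79 kg. A plausible competitor of that height, weighing 90 kg with 12% fat, has a BMI above 28 while being lean. He would be ordinary in these clubs. If we imagine that nobody in our sample carried excess fat, we would still class most as overweight or obese. Some men will truly be fat in the off-season, but BMI cannot pick them out, and very few will be missed by falling below 25.

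We might hope that the error cancels between men with and without the diagnosis. However, if muscle already puts most of both groups above the cutoff, extra fat barely changes their classification, so a real difference is compressed. We could also create a difference if diagnosis tracks muscularity or training phase. For example, men dieting for a contest may report more cravings and loss of control while weighing less.

So we should expect both percentages to greatly overstate the true percentages carrying excess fat, with a large majority of each group probably classed as overweight or obese. The gap between them will not reliably estimate the true gap, and is most likely to understate it. We should measure body fat directly, preferably by DXA or otherwise by standardised skinfolds, apply a prespecified fat threshold and record competition phase. Without that, we can report only the percentage with a BMI of 25 or above.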